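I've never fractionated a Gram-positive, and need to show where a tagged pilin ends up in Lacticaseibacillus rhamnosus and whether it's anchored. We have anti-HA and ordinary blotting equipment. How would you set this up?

I'd blot medium, wall and protoplast fractions. Pellet 10 mL of mid-log culture gently and TCA-precipitate the filtered supernatant. Digest washed cells for 1 to 2 hours at 37 °C in 0.5 mL of 50 mM Tris pH 7, 20% sucrose, 10 mM magnesium chloride, protease inhibitors, 200 U/mL mutanolysin and 2 mg/mL lysozyme. Spin at 3,000 g for 10 minutes to separate solubilised wall from protoplasts.

Run equal culture equivalents on a gradient gel, transferring the wells too, since pili form huge ladders. Include an untagged strain and check leakage by Coomassie or a cytoplasmic marker.

Digestion also frees tightly bound or trapped protein, so wall signal shows only association. For anchoring, boil broken cells in 4% SDS, wash thoroughly and incubate with or without mutanolysin. Enzyme-dependent release then supports covalent attachment, whereas ladders alone show only polymerisation. Before calling it anchored, compare a sorting-motif mutant or a strain lacking all sortases, since a pilus sortase may substitute for the housekeeping one. A shift into the medium or SDS extract supports sortase-dependent anchoring.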